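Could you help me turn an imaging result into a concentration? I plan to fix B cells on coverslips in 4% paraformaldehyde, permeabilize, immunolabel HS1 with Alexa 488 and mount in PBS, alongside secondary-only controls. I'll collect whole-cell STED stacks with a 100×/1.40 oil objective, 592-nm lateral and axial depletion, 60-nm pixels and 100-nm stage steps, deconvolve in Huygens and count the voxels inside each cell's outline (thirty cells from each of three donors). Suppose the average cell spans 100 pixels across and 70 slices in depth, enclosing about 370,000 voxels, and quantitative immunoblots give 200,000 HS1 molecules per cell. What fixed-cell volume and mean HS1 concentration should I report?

Let's start with the arithmetic as the software will do it. Each voxel is 0.06 × 0.06 × 0.10 µm, so 370,000 voxels make 133 µm³, or 133 fL. Our 200,000 molecules are 3.3 × 10⁻¹⁹ mol, which gives 2.5 µM.

Now we ask whether a 100-nm stage step moves the focus 100 nm through the cell. We are focusing from oil and glass, with a refractive index of about 1.52, into PBS and a permeabilized cell, at about 1.33 to 1.36. Refraction makes the focus travel less than the stage, so the stack is stretched in depth. The simple index ratio gives a correction of 0.88, and the steep rays of a 1.40 objective push it lower, to roughly 0.8 to 0.85. Our dimensions fit that picture: the cell appears 6 µm wide and 7 µm tall, although a settled lymphocyte should be round or slightly flattened. Multiplying 7 µm by 0.83 gives 5.8 µm.

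Would Huygens rescue us? It can model the aberrated blur, but deconvolution alone should not be assumed to rescale the depth axis. We should check the output voxel size so that we correct exactly once. Averaging ninety cells won't help, because they all share the stretch.

We might also worry about the outline. A 50-nm error all round a 3-µm radius shifts the volume by about 5%, which is smaller than the roughly 20% stretch, provided we fill in the dim nucleus.

So we use an effective step of about 83 nm and report a fixed-cell volume of roughly 110 fL and a mean HS1 concentration of about 3 µM, averaged over the whole cell, nucleus included. The estimated correction alone spans about 105 to 117 fL, or 2.8 to 3.2 µM, before immunoblot error. We can tighten it by imaging cell-sized, low-index spherical beads in PBS with the same optics.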